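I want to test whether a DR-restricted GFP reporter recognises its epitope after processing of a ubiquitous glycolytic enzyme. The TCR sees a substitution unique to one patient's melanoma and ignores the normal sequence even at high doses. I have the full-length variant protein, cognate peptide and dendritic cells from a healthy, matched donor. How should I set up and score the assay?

A ubiquitous enzyme makes me pause, because topping up what cells already produce can have deceptively little effect. Snail ganglia make nitric oxide, and their neurons can scarcely respond to more until that production is inhibited. In assays like yours, dendritic cells may present their own copy of a protein such as Ro60, lifting the background until a real responder looks negative.

For that to happen, though, the resident protein must contain the epitope. Your donor's enzyme lacks the substitution, and your TCR ignores the normal version, so the only source is what you add.

Use the ordinary design. Load the dendritic cells during overnight LPS maturation, then culture 50,000 overnight with 50,000 reporters. Include cognate peptide and an irrelevant TCR, and score the rise over unloaded cells against replicate variation.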